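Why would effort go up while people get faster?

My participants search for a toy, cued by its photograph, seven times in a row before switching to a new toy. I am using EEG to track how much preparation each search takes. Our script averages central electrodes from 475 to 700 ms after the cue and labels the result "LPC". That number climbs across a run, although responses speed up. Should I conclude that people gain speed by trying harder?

Best answer: A climbing voltage can mean either a growing positivity or a disappearing negativity, and with toy photographs you should suspect the latter. Reading the late positive component (LPC) as effort comes from work with simple shapes. Pictures of objects tend to produce a frontocentral negative slow wave instead, which gets smaller as the picture recurs.

You can check this yourself. Using averaged mastoids and the 200 ms before the cue as baseline, combine all seven positions. View Fz, Cz and Pz individually, along with a topographic plot of your window. An LPC should be positive and centroparietal.

If you see a lasting negativity further forward, take everyone's mean Cz voltage at each position, retaining the sign. Test position with a Greenhouse–Geisser-corrected ANOVA and calculate mean(positions 2–7) − position 1. Anything above zero indicates a smaller wave.

Also quantify the N2 at 200–250 ms and the N400 at 350–450 ms, since your effect could be familiarity carrying over. "Slow wave" remains a tentative label, but the rise alone gives you no grounds for claiming extra effort.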